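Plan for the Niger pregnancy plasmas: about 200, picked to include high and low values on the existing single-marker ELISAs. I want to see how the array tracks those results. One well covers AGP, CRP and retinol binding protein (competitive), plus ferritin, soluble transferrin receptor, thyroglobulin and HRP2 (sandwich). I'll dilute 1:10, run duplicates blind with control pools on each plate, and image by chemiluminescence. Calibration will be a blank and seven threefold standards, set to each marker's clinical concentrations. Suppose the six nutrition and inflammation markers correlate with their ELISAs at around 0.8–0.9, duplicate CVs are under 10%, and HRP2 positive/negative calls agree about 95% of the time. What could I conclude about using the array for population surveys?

These markers differ enormously in abundance, with AGP near 1 g/L and ferritin and thyroglobulin in the µg/L range, so I should consider whether one 1:10 dilution can keep them all on scale. Each spot has its own curve, however, so each only needs to cover that marker's variation between women. Seven threefold standards span 729-fold and are placed around the relevant clinical concentrations, while the competitive format accommodates the three abundant proteins. A few extreme values may fall off the ends, but a very high HRP2 beyond the top standard is still a positive call. If many readings were stuck at a limit, I would hardly get correlations of 0.8–0.9 in a set chosen to include highs and lows. The single dilution is adequate.

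Duplicate CVs under 10% would show good within-plate repeatability, and the control pools will let me report variation between plates. The correlations would show that the array orders samples much as the ELISAs do across a wide range. Since correlation does not establish identical concentrations, I'll use the same paired data to calculate slopes, bias and agreement at the deficiency and inflammation cutoffs. For HRP2, 95% agreement means about 10 discordant calls in 200, which I'll report separately for ELISA positives and negatives. These selected samples describe assay performance, and prevalence itself will come from a representative survey.

I could conclude that the array tracks the established assays well in plasma from pregnant women in Niger, with good precision and closely matching malaria antigen calls. That supports it as a practical tool for population surveys, measuring iron, vitamin A, iodine and inflammation markers together with falciparum antigen in one well. It would save plasma and labour compared with seven ELISAs, with cutoffs aligned from the paired results wherever prevalence needs to be comparable with earlier surveys.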